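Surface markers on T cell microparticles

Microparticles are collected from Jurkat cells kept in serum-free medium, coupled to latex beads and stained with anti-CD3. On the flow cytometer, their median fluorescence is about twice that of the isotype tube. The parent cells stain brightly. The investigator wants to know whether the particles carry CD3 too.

Most people would subtract the isotype and call the remainder CD3. However, antibodies can stick to microparticles lacking their target, exceeding both isotype and particle-free controls. Instead, apply the same antibody to equal amounts of identically processed particles from confirmed CD3-negative cells, such as B cells and monocytes. Subtract their fluorescence, and report detection only if the difference consistently exceeds the variation among negative preparations.

Also test each antibody on blocked, particle-free beads, since blocking may fail. If background persists, try staining and washing before coupling, keeping the negative particles with either order.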